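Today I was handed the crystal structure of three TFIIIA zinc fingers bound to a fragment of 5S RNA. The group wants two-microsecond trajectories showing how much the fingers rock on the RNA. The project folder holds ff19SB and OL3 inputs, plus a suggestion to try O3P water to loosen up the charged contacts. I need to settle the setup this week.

I might well get more movement with O3P, but would it be rocking? With these force fields it can disorder a protein in a few hundred nanoseconds, beginning at loops, chain ends and metal sites. A finger losing its fold would look mobile too.

So I'll use fixed-charge water and bond all three zincs. Simply choosing OPC won't settle things, though. A complex can look fine in it at 500 ns and later lose interface contacts or RNA tertiary structure. Evidence for the interface problem is slim, so I should test it here.

I'll prepare ff19SB/OL3 with OPC and ff14SB/OL3 with SPC/E, match the ions to each, and start with four 500 ns replicas apiece. Finger-RNA contacts and RNA tertiary contacts get plotted against time, right through the extensions.

Before I call anything rocking, I'll separate protein RMSD from RNA RMSD, fit each finger individually and watch the frames. I want folded fingers moving as units. If only one setup shows that, I'll report it as model dependent.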